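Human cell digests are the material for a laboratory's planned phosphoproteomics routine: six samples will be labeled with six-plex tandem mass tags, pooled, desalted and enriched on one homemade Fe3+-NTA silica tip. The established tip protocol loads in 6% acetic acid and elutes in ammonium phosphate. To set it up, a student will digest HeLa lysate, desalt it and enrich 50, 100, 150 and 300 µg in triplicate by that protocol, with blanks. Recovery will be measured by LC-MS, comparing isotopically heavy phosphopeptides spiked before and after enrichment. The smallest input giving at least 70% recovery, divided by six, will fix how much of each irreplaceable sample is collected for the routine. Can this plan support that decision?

I need the pilot's threshold to hold for the real pool, because an underestimate can't be repaired after collection. Spiking heavy peptides before and after enrichment should separate tip losses from ionization effects, and triplicates with blanks cover tip variability and background. Dividing by six is right for equal contributions to one tip, provided I mean peptide mass and allow for upstream losses. The four inputs are coarse, but choosing a tested amount that passes errs on the safe side. HeLa is a reasonable stand-in for a human cell digest.

Is the material reaching the tip otherwise the same? The pilot loads unlabeled peptides, whereas the routine loads tagged ones. Desalting should remove most quenched reagent and buffer, so I'm less worried about those competing for the iron. It can't remove the covalent tags, though. Every N-terminus and lysine gains a bulky group containing a basic tertiary amine, making the peptides more hydrophobic and changing the surroundings of the phosphate.

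Could I dismiss that because binding depends on phosphate coordinating iron? The phosphate is untouched, but recovery also depends on staying dissolved, surviving the washes and eluting. With loading in acetic acid and elution in a salt solution, altered retention or sticking to the tip materials could matter. I can't predict the size of the effect, and nothing in the pilot measures it. Unlabeled standards would miss it even in a labeled background. A drop from 75% to 60% would be enough to change the chosen input, or leave none passing.

So the plan as written can't fix the collection amount. I would run the same series on HeLa digest that has been tagged, pooled and desalted as in the routine, with both the before and after heavy standards also tagged. One bulk labeling can supply all the tips. I would then take the smallest labeled input that reaches 70% across replicates, divide by six, and scale up for the yield measured from lysate to desalted pool.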